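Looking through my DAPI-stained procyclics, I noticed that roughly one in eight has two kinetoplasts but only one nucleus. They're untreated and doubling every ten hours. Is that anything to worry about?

No, that's normal. Trypanosomes divide their kinetoplast before their nucleus, so every cell passes through a stage with two kinetoplasts and one nucleus (2K1N). An asynchronous procyclic culture typically has around 70 to 80% 1K1N, 10 to 20% 2K1N and 5 to 10% 2K2N cells. Your one in eight sits comfortably in that range, and a ten-hour doubling time is healthy.

If you're planning RNAi or drug treatments, score at least 200 cells from a mid-log culture as a baseline, using phase contrast alongside DAPI to separate touching cells. The changes worth noticing later would be a reproducible shift in those proportions, or more than a few percent of cells with no nucleus or more than two. For now, carry on as you are.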